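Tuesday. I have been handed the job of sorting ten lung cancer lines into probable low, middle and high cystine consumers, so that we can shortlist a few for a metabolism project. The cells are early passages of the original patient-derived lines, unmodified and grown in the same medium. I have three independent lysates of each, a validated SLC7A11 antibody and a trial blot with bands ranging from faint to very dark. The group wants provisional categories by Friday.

Can I read transport from these bands? I would hesitate if any lane held cells given an SLC7A11 construct. Added protein tends to yield less uptake for its band, probably because it competes with other transporters for the SLC3A2 needed to reach the surface. Such a line would have to be placed by measured uptake.

These ten are unmodified, though. Every band comes from the cell's own gene, so there is no added protein to account for. Among lines like these, abundance broadly tracks uptake, and broad categories are all I have been asked for. I will use the blot.

1. I will measure protein concentration in each lysate so that I can load equal amounts.
2. I will run a dilution series of the darkest sample to find a loading and exposure at which the signal is linear.
3. I will run each replicate set on its own gel, with the same pooled lysate on every gel to link them.
4. After transfer, I will image a total protein stain, probe for SLC7A11 and capture an unsaturated exposure.
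5. For each lane, I will subtract local background from the band and divide by the total protein signal. I will then divide by the corresponding value for that gel's pooled sample.
6. I will average the three values for each line, rank the lines and divide them into three groups. Neighbours whose replicates overlap will count as ties.
7. I will shortlist lines that sit clearly within each group.

Friday's table will give relative abundance and a predicted uptake category. I will not turn band ratios into exact transport ratios, since the relationship is only broad. The darkest lines go down as likely high consumers with no discount applied, and this shortlist needs no tracer calibration.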